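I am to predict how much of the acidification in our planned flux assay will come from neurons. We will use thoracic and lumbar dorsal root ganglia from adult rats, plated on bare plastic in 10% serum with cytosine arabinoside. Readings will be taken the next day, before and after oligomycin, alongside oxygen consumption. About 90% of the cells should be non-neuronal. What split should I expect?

I am being asked to turn a proportion of cells into a proportion of activity. That works when cells are alike, but tends to shortchange the big ones when they aren't, and these neurons dwarf their neighbours. I could allow for volume, assume that glia are strongly glycolytic, and arrive at half. But that multiplier would be a guess, and could have us crediting glia with a neuronal response or purifying needlessly.

What is known for this preparation is that non-neuronal cells can add very little to either acidification or oxygen use. Size is probably why. So I expect both to be mostly neuronal, though the support is too slim for me to quote a percentage.

To get our own figure, I'll wash sister wells several times soon after plating, piloting the delay so that the weakly attached neurons leave and the rest stay. They'll run beside the mixed wells with the same injections, followed by NeuN and DAPI counts. I'll take the background-corrected rate per non-neuronal cell in washed wells, multiply by the number in mixed wells, and divide by the mixed rate, before and after oligomycin. Leftover neurons will push that estimate upward. If it's still negligible for both readouts, we keep the culture mixed.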